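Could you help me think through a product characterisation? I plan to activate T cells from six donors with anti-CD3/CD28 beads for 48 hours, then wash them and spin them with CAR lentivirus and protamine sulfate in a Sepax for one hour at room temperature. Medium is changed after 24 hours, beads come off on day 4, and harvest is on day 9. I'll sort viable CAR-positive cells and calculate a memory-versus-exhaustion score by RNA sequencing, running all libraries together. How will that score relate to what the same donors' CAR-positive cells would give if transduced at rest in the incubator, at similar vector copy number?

The relevant question is whether one hour of different handling on day 2 can leave a mark on day 9. Pumping, centrifugation and cooling to room temperature can induce immediate early and stress genes, some of which overlap with activation and exhaustion signatures. Sequencing a few hours later might well detect this. However, those transcripts generally subside within hours to a day or two, and T cells tolerate routine centrifugation well. Seven days and several divisions separate the spin from harvest.

A lasting difference would require either a change in cell fate or substantial selective loss of a subset. An hour of mechanical handling is a weak influence on fate beside four days of CD3/CD28 stimulation, continued cytokine exposure and any tonic CAR signalling, all of which the two processes share. Selective loss large enough to matter would probably show up as poor recovery or delayed expansion, and neither is expected under ordinary operating conditions.

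Spinning could also change which cells become transduced, for example by reaching less strongly activated cells, or could raise CAR expression by delivering more copies. After 48 hours with beads, though, most cells should be permissive in either process. Sorting CAR-positive cells removes the effect of differing transduced fractions, and similar copy number, provided it is compared per CAR-positive cell, limits differences in CAR dose. Any remaining shift in subset composition should be small.

The memory-versus-exhaustion score should therefore be about the same as that of the same donors' cells transduced without spinning in the incubator, assuming otherwise matched culture. Differences between donors are likely to exceed any difference between methods, and donor ranking should be broadly preserved. The Sepax step may increase the proportion of CAR-positive cells, but it is unlikely to make those cells appreciably more exhausted or less memory-like at day 9.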